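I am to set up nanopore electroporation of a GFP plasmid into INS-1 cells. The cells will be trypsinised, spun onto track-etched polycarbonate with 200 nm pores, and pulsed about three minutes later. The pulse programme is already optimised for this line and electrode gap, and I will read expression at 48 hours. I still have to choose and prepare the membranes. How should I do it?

The obvious worry is the voltage, but the programme already suits these cells and electrodes, so I can leave it alone.

What catches my attention is that transfer depends on close contact, and the contact gets very little time to form. Pushing a cell against a material puts it in place without necessarily making it stick. Unless it adheres quickly, gaps probably remain, and whatever should pass into it can escape around it.

Here the push is the spin, and the contact is the seal over each pore. If I pick whichever membrane is on the shelf, I may get hardly any green cells and dismiss a workable method.

Surface chemistry still matters after centrifugation. With INS-1 cells pulsed this soon, bare, PVP-coated and even fibronectin-coated polycarbonate deliver very little, whereas alumina delivers dramatically more, probably through better early adhesion. I will have about 12 nm of alumina applied by atomic layer deposition at 90 °C. Then I will spin at 200g for one minute, keep the three-minute delay, and measure labelled plasmid immediately after pulsing to establish my own efficiency.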